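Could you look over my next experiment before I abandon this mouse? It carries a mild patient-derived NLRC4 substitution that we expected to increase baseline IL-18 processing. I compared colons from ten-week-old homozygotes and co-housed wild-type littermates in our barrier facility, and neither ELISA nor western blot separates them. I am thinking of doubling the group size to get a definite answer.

Keep the line, and put that effort into a germ-free comparison. Your mice's normal flora induces enough IL-18 to conceal a mild mutation. Co-housing makes that background equal, and extra animals measure it more precisely, but neither removes it. In germ-free wild types it should almost disappear, whereas mutation-driven IL-18 can remain.

Measure serum IL-18 now, because an increase would support the expense. Then have heterozygous embryos transferred into germ-free foster mothers and intercross the offspring. Keep the resulting littermates in isolators, with culture and 16S PCR checks.

Harvest whole ileum and colon from both genotypes, together with age- and sex-matched barrier mice of both genotypes. Run a single ELISA batch normalized to tissue weight, and blot one mouse per lane. Confirm that germ-free wild types have little IL-18, then test the genotype-by-housing interaction in each segment. A maturation claim also requires a stronger 18 kDa band in mutants.

Support for this approach is narrow, and a variant that needs microbial ligands could lose its phenotype, so the barrier groups remain essential.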